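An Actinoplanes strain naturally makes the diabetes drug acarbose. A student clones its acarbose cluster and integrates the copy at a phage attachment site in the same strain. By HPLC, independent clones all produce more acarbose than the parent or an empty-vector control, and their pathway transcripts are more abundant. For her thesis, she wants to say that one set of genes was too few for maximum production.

1. She should first build a strain whose only cluster is at the attachment site. How, and why?

She deletes the native cluster, covering everything on the construct, confirms loss of production, integrates the same construct, and verifies its location and single-copy status. Her original experiment changed chromosomal context along with copy number. Empty vectors, consistent clones and increased transcripts cannot separate those causes.

2. How should she interpret the new strain?

She ferments several independent clones per type beside the parent, comparing empty-vector (E), relocated (R) and two-copy (D) titers. Relocation accounts for R − E, and retaining the native cluster accounts for D − R. Dosage is supported when only D rises. When R equals D, relocation suffices, though precursor supply may cap both. An intermediate R points to both causes.

3. Could she predict the answer from other producers?

She could not. One moved copy can rival two or add nothing, and the limited Streptomyces evidence differs between laboratories. Until she tests her own strain, she should credit copy number, context or both.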